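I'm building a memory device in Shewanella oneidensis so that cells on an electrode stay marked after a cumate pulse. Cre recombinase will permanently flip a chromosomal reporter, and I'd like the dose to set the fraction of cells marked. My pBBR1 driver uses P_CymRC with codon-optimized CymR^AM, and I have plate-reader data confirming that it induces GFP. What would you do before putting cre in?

Return repressor positions 110 and 171 to serine and alanine, while preserving P_CymRC and the codon optimization. The evolved S110G and A171V substitutions raise expression without cumate and shrink the adjustable range, so your cells could become permanently marked before the pulse.

The reverted design should be tighter, but its advantage is not established in Shewanella. Compare it with the evolved and canonical circuits on one backbone, scoring flipping across doses and in solvent alone against a Cre-free control. GFP can conceal consequential leak. If unwanted flipping persists, try single-copy integration and retest.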